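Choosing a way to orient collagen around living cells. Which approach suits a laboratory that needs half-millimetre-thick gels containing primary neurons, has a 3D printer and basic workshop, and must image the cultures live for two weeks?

I would cast the gels in silicone wells on a small printed stretcher. Strain aligns collagen through a half-millimetre thickness, costs little and leaves no additives among the neurons.

Print a mould and a screw-driven frame, then cast PDMS wells with floors about 100 to 150 µm thick. Use a filament printer if possible, since resin prints can inhibit curing. Coat overnight with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, so the gel grips, then rinse and sterilize.

Stretch the empty well by about 40% and fill it with cold, neutralized collagen at 2.5 mg/ml containing 2 to 4 million cells/ml. Release while it is still partly liquid, as fibrils first appear after about five minutes at room temperature, then set for 30 minutes at 37°C. Releasing a set gel buckles the fibrils and can kill most neurons within three days, even if they look fine initially. Fibrils align perpendicular to the compression, and the relaxed well can move to a glass-bottomed dish. Image with a long-working-distance objective and good humidification.

If you can borrow time on a magnet of around 9 T, gelling in its bore gives uniform alignment without deforming the cells. Drawing magnetic beads through setting collagen with a permanent magnet is easier, but patchier, and the beads interfere with imaging. Contraction between anchors works well if you can include plenty of glia.

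Try cell-free gels first to find the earliest release that works, checking alignment by confocal reflectance on days 1 and 14. Then check neuron survival on day 3 against unstretched gels.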